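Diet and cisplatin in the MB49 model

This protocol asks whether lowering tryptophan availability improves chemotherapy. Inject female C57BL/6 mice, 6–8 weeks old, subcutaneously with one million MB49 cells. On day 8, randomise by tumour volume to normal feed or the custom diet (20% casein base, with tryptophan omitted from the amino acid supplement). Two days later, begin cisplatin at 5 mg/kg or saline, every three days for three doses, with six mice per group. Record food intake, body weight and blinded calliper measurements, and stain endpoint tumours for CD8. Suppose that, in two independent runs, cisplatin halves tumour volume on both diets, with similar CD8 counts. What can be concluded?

The obvious reading is that cisplatin works and that lowering tryptophan adds nothing, either to tumour control or to CD8 infiltration. Agreement between two randomised, blinded runs makes that tempting.

It depends, however, on the diet having lowered tryptophan. Two days of feeding before treatment might seem too brief, but a truly tryptophan-free feed lowers plasma levels within days, and feeding continues through dosing. The real difficulty is the recipe. Casein is an intact protein containing roughly 1.2% tryptophan, so a 20% casein base supplies roughly 2.4 g per kilogram of feed. That is similar to ordinary chow and comfortably meets a mouse's requirement. Leaving tryptophan out of the supplement removes none of it, and longer feeding would not help.

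Both groups therefore ate adequate tryptophan, and similar responses are what one would expect. The food and weight records should agree: in the saline groups, the custom diet should not have caused the reduced intake and weight loss typical of deficiency.

To test the idea, replace casein with a defined amino acid mixture containing little or no tryptophan, and compare it with the same formula with tryptophan restored. Include pair-fed controls, set weight-loss limits, and measure plasma and tumour tryptophan during treatment.

These runs show that cisplatin halves MB49 tumour volume on two tryptophan-sufficient diets. Whether lowering tryptophan improves chemotherapy remains untested.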